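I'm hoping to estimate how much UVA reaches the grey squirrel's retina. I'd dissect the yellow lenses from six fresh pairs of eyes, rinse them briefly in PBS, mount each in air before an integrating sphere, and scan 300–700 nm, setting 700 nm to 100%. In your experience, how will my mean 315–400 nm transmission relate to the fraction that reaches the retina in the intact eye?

I have no measurements of my own to draw on, but the optics give a fairly clear expectation. Transmission through the eye is approximately the product of the transmissions of the cornea, aqueous humour, lens and vitreous, so the question is whether the parts you omit remove much that the lens would pass.

The cornea absorbs strongly below about 300 nm, but a thin mammalian cornea transmits most UVA, roughly half or more at the short end and around 80% or more towards 400 nm. The humours are mostly water, and their main ultraviolet absorbers, including ascorbate, act chiefly below your band. By contrast, the grey squirrel's yellow lens contains pigment that absorbs strongly across the UVA, with its edge extending into the blue. To become the limiting filter, the cornea or vitreous would have to block nearly all UVA, which is implausible for these clear tissues. They will trim the little that gets through, particularly any small window near 320 nm.

With such a dense filter, I would also consider the measurement floor. Light passing around the lens, or lens fluorescence collected by the sphere, could register as transmission. A leak of 1% could dominate your tiny reading, so use an aperture smaller than the lens, but it would not change the conclusion that nearly all UVA is blocked. A brief rinse of a fresh, intact lens should remove very little pigment.

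Your lens mean should therefore be a good guide to the intact eye, and a slight overestimate in absolute terms. I would expect it to be close to zero, roughly 1–2% or less, with the fraction reaching the retina lower still. If the reading sits at the instrument's floor, report it as an upper limit. The lens is the limiting filter here, and it is the right tissue to measure.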